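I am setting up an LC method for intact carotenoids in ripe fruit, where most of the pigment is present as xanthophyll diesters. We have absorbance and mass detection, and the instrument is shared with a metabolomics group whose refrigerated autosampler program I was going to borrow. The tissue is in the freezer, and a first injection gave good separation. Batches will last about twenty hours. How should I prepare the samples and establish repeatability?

Each peak area reflects what is still dissolved when the needle reaches the vial, which may be many hours after loading. Very apolar diesters can dissolve fully at the bench and then lose signal in a cold tray, probably through slow crystallization. For zeaxanthin dipalmitate at 10 °C, half or more may be missing after six hours. The most important change to the borrowed program is therefore to set the tray to 20 °C.

1. Extract about 80 mg of fresh tissue per mL of 2:1 ethanol:hexane, with 0.1–0.2% butylated hydroxytoluene to control oxidation. Partition with water and hexane, then extract again with hexane.
2. Evaporate under nitrogen and keep the residues dry at −20 °C.
3. Immediately before the run, take up each residue in one volume of methyl tert-butyl ether (MTBE), add two volumes of ethanol, and filter. Begin with 0.9 mL in total per 50 mg of tissue. The MTBE is needed, but it does not make chilling safe.
4. Confirm the 20 °C setting every time you take over the instrument. Where one ester dominates, add a tenfold dilution to avoid saturating the detector.
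5. Inject your strongest extract on loading and then hourly for twenty hours. Fit area against time for each compound. Drift in percent per hour is 100 × slope / intercept.
6. If diesters fall while free xanthophylls stay level, look at 450 nm. A decline there too argues against ionization drift. Warm the vial to room temperature, mix and reinject. Recovery points to precipitation, so use a warmer tray, dilute, or add as much MTBE as peak shape permits.
7. Measure repeatability only after drift is gone, and set separate limits for trend and scatter from your own data. Do not assume 5% precision, especially for mass signals.

Loss rates probably depend on the ester, concentration, solvent and matrix. Stability beyond about a day is not established, so repeat step 5 if your batches get longer.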